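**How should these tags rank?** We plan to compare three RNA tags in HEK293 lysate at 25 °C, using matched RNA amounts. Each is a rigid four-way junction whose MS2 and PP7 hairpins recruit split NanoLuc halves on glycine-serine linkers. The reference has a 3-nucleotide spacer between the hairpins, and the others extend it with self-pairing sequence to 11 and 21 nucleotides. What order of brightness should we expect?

**Best answer.** You are lengthening a helix between two things that have to touch. A helix twists as it grows, so each step swings one partner around the axis as well as moving it away. Close partners facing apart can do worse than distant ones facing the same way.

Your added sequence supplies both strands, so start by counting two nucleotides per step, at about 33 degrees and 0.28 nm each. The 11-nucleotide spacer adds four pairs, or roughly 130 degrees. The 21 adds nine pairs, or roughly 295 degrees. Applying 33 degrees to every nucleotide would wrongly favour the 11 over the 21, as would judging by length.

In this kind of junction, about 8 added nucleotides act like a half turn and about 18 like a full turn. Expect the 3 to be brightest, the 21 to recover partly, and the 11 to sit near background despite your flexible linkers. Orientation is probably the reason, though the evidence comes from one scaffold family. Fold each complete tag to confirm the pair counts, and fill in a series spanning at least 20 added nucleotides. A dip followed by a rebound would support phase, since distance alone predicts a steady fall.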